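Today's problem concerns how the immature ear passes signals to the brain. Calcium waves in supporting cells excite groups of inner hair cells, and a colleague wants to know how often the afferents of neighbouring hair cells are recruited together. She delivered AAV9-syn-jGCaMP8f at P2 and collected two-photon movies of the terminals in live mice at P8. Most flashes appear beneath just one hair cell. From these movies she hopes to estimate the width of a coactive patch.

To see two neighbours activate together, you must detect both. With this viral labelling, you may detect only about a tenth as many transients as with a transgenic, so a broad patch can look like an isolated flash. Most likely these tiny terminals contain too little indicator, and their weaker signals sink into noise. Maximal titre is no guarantee, and neither is good antibody staining.

So her most important step is to collect new movies in Snap25-GCaMP6s mice, or in mice carrying NeuroD1-Cre and Cre-dependent GCaMP6f.

She should open the apical bone while sparing the membranes that seal the duct. Tearing them makes the waves larger and longer, which would exaggerate her patches. Each field needs at least five minutes, covering both the busier pillar side and the quieter modiolar side.

Next, she replaces frames blurred by breathing so that timing is preserved, corrects sideways drift, and interpolates the traces over the gaps. She segments the mean image with top-hat filtering and Voronoi-Otsu labelling. Each terminal goes to its nearest hair cell, with trace correlation settling doubtful cases.

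Now she computes (F − F0)/F0, where F0 is baseline fluorescence. A peak counts if it exceeds two standard deviations of the trace and is wider than 200 milliseconds at half height. Counts divided by duration give terminal rates. For hair cell rates, she pools terminals and merges peaks within one second.

Before measuring patches, she checks sensitivity. She should see roughly four terminals per hair cell in a plane, and one or two pooled events a minute. Several times fewer events suggests missed detections. Because low expression is an unconfirmed explanation, she also plots rate against brightness and noise.

Only then does she measure the span of neighbours active together, reporting the active fraction of visible terminals and the recording length alongside it. Remember that transgenics can miss events too, and that these flashes are not individual spikes.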